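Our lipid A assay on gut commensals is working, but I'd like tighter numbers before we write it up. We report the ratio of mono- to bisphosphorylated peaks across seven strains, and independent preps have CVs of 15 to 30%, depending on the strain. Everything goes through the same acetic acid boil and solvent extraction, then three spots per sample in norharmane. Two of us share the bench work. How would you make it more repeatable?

I'd tighten the hydrolysis first, because extra heat or time strips the anomeric phosphate and inflates your ratio.

- Use matched inputs in 10 mM sodium acetate, pH 4.5, in a 100°C block, then chill immediately. Choose the shortest adequate time from a 15, 30 and 60 minute trial. Strains can cleave at different rates, so confirm on a silver-stained gel that each one's intact LPS disappears, and heat longer where it doesn't.
- Fix solvent volumes and interface handling, since bisphosphorylated species extract less readily.
- Premix sample and matrix, raster automatically at fixed, low laser power, and sum peak areas including adducts.

To locate the scatter, each prepare three aliquots of one pellet on two days. Disagreement between spots implicates MALDI, while disagreement between aliquots, people or days implicates preparation. If everything agrees, standardize harvest phase.

Include a frozen reference pellet in every batch, and split each strain's replicates between you.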